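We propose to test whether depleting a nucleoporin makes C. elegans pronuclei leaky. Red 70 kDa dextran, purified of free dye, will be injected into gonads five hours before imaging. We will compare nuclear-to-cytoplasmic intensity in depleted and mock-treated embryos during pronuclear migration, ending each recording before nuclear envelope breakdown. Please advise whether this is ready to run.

Review: Loose dye could masquerade as leakage, but the purification deals with that. I also considered the reliance on a probe presumed passive, since one that concentrates by itself gives a false baseline. Dextran does so in the spindle region of these embryos, where dividing by it can erase a protein's real enrichment.

That problem requires the envelope to have broken down, and your recordings stop earlier. You are asking whether a standing barrier keeps out a large molecule, which is an established use of dextran.

Please proceed as written. Mock-treated pronuclei should remain dark, and a higher nuclear-to-cytoplasmic ratio in depleted embryos at the same stage can be read as increased permeability.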